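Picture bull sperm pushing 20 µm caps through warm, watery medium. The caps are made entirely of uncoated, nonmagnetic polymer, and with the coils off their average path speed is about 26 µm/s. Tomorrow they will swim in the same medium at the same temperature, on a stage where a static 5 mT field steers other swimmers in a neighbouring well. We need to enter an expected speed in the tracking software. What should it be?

A flagellum changes its beat according to how the head is held. When a static field aligns a magnetic cap, the sperm can travel about 1.6 times farther per beat, probably because restraining yaw alters the waveform. In that situation, a field-free speed would be too low.

But these caps are plain polymer. The field exerts no appreciable torque on them, so the head will be held tomorrow just as it is today. Our measurement already includes the cap's drag and fit. Enter 26 µm/s and track them as usual.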